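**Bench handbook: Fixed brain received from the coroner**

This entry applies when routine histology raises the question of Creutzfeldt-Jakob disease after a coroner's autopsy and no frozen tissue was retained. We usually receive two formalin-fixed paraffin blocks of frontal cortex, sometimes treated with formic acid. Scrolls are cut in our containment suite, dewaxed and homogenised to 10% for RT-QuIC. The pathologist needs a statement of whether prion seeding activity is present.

1. Fit a new blade to deface every block, and replace it before collecting scrolls. Both surfaces and blades can carry another patient's prions.
2. Do not compensate for fixation by accepting any signal at 10⁻² or 10⁻³ tissue. Spurious reactions are a greater hazard there than inhibition, although not every laboratory encounters them.
3. Before casework, run 10⁻² through 10⁻⁸ on positives of varying strength and several dozen negatives, since small panels miss sporadic reactions. Match formic acid exposure, which reduces seeding.
4. Recut reactive negatives following step 1. Masking contamination by diluting further sacrifices weak cases.
5. Lock in the best-separating dilution, with 10⁻⁴ (homogenate at 1:1,000) as the starting choice. Evidence for that value is limited, so confirm your settings on a separate known panel.
6. Seed four wells, each with 2 µL into 98 µL. Report positive if at least two rise and averaged maxima exceed the negative mean plus five standard deviations. This stops one stray well deciding a diagnosis.
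7. For a solitary rising well, add four and evaluate all eight. Also recut suspect cases, because noise may subside while carry-over repeats.
8. Refer cases reacting only at 10⁻² or 10⁻³ for immunohistochemistry, as some are real.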